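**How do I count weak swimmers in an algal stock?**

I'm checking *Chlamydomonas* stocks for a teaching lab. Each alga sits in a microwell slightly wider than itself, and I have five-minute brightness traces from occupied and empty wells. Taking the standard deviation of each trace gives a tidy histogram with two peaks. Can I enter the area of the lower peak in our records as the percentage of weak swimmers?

That area may include healthy cells caught resting. Tightly trapped bacteria can alternate between high and low motion, and although algae may differ, your traces let you check. Compute SD(window)/SD(empty well) in rolling windows, starting at five seconds. If the pooled values have two peaks, set a threshold where two fitted, weighted Gaussians cross. Count as weak only algae that stay below it nearly throughout, with 90% of windows as a trial cutoff. Report switchers, overall time spent low, and recording length separately. If no cells switch, your original area is fine.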